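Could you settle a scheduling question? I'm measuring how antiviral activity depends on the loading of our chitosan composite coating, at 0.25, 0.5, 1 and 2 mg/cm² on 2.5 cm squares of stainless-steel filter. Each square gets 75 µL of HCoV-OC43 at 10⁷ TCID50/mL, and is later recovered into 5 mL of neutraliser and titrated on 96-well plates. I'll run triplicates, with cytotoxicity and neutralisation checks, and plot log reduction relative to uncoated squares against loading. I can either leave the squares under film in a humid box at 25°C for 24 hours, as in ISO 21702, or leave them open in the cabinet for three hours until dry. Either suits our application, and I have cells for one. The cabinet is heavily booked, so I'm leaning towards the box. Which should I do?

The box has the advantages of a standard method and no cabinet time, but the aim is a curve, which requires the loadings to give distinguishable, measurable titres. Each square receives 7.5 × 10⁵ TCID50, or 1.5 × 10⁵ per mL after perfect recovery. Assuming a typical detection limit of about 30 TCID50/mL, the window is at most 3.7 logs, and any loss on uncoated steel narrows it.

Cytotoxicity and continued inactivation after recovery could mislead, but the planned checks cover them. Those checks say nothing about how much virus survives on the uncoated squares, however. Every point is measured against that reference, and subtraction corrects for its losses only while there is virus left to count. If bare filter used up the window, all four loadings would show almost no reduction, however active the coating was.

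Whether that happens, and under which exposure, cannot be worked out from the protocol, since either drying or a day against wet metal might cost titre. Limited experimental evidence suggests that bare stainless-steel filter can remove more than four logs of recoverable OC43 during 24 hours wet, while a three-hour drying exposure shows little effect of the steel itself. A loss of that size exceeds the whole range available here, so the box could give a flat plot with the reference already at the detection limit.

The better choice is to book the cabinet and use the three-hour open exposure. Three additional 75 µL drops, dried on sterile plastic for the same time and recovered identically, will check this particular filter, which matters because the behaviour may not hold for every steel. If the uncoated squares stay close to plastic and well above the detection limit, the reductions can be credited to the coating.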